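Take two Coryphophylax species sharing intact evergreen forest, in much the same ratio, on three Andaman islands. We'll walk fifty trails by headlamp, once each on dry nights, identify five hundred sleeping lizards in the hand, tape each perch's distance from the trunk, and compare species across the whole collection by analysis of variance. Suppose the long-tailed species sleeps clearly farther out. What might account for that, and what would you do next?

We should first ask whether pooling the islands could create the difference. That would require one species to come mostly from an island where all lizards perch farther out, but ours share the same forest in much the same ratio, so island differences fall on both alike. Walking each trail once makes repeat captures unlikely, and identification in the hand leaves little room for confusion. We can take the difference as real.

Why might it arise? A lizard sleeping toward the tip of a thin branch is hard for a climbing predator to reach, and movement of the perch warns it in time to drop. A longer tail could help it balance on such supports. The species might also choose different plants, since an animal on a broad sapling can get farther from the stem than one on a seedling. Body size could influence which perches suit each, or one species could displace the other. Distance alone cannot separate these explanations.

We would therefore record plant height, branch length, perch diameter, body mass and tail length next. If plant choice explains the gap, it should shrink among lizards on similar plants. If the long-tailed species seeks out tips, it should still lie farther along branches of equal length. Our conclusion is that the two species use different sleeping sites, plausibly as different ways of avoiding predators, and our next step is to compare them on matched plants.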